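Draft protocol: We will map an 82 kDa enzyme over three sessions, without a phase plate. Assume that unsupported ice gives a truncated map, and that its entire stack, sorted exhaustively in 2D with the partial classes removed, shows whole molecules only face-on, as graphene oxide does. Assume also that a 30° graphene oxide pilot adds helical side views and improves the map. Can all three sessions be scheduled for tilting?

Comments: Signal loss is the obvious objection at this mass, but the pilot would show that enough remains. Leaving a dataset behind because its average is incomplete raises another question, since frequent forms can drown out infrequent ones. Partial proteins can hide intact ones with valuable orientations, which is why finer 2D classification normally precedes tilting.

For that to cost you anything, however, the intact minority must offer views that graphene oxide lacks. Under your assumptions it has already been exposed, and is face-on too. More untilted particles would duplicate what you have, so the schedule stands.

1. Book all three sessions on graphene oxide at 30°.
2. Collect with the pilot's settings.
3. Refine the complete particles together and assess directional resolution as usual.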